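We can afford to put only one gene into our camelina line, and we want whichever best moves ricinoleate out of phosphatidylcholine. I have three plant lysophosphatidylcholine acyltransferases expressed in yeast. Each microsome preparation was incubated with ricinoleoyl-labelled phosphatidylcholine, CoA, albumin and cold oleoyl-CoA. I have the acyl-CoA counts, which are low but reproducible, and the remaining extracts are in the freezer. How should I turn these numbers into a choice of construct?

Analyse the frozen chloroform extracts before choosing. Your counts represent a remnant, because yeast hydrolyses ricinoleoyl-CoA about fivefold faster than oleoyl-CoA, and neither albumin nor cold oleoyl-CoA preserves it. Isolate free ricinoleic acid by thin-layer chromatography and count it. Rank candidates by (free acid dpm + acyl-CoA dpm − empty-vector dpm) / specific radioactivity, at matched protein and time. Then repeat with dithionitrobenzoic acid in excess over thiols to scavenge CoA. Favour the highest total that this treatment nearly abolishes, since persistent release suggests a phospholipase. Performance in seeds will still need testing.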